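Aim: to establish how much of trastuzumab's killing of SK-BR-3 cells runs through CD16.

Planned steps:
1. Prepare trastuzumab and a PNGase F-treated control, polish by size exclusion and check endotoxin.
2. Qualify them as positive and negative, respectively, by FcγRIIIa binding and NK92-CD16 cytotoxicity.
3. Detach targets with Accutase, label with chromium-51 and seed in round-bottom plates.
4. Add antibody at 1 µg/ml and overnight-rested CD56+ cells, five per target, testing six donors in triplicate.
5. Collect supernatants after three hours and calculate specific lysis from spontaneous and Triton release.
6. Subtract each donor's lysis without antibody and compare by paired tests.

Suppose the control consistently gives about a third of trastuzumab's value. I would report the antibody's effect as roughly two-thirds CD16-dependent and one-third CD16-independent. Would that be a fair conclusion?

The split depends on the PNGase F-treated antibody having lost all CD16 activity while keeping everything else, so I want to work out what could produce its remaining third. Natural killing by the donors' cells has already been subtracted. Aggregates and endotoxin could stimulate effectors, but size exclusion and the endotoxin check make those unlikely. Any HER2 lost to Accutase would affect both arms.

Could trastuzumab release chromium without CD16? Its effects on HER2 signalling mainly slow growth over days and should rupture few membranes in three hours. Complement is an unconvincing explanation because no active source is described and trastuzumab alone recruits it poorly. Contaminating monocytes carry other Fc receptors, but there should be too few in a CD56+ preparation, at five effectors per target, to kill so much so quickly. That leaves little mechanism for a large independent share.

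Could the control still engage CD16? Removing the Fc glycan greatly weakens binding, but SK-BR-3 cells display so much HER2 that densely packed antibody may compensate through many weak contacts. A little undigested antibody would also survive size exclusion. Since 1 µg/ml is probably well above the concentration needed for maximal killing, a preparation that had lost roughly 99 percent of its potency could still give appreciable lysis.

The qualification step weighs against this, but does not exclude it. A binding assay can miss weak multivalent interactions, and NK92-CD16 cells can differ from primary NK cells in receptor density and activation threshold. A control that is negative with the line need not be negative with these donors.

I am therefore fairly confident that the proposed split risks understating CD16's contribution. I would report that deglycosylation reduced antibody-dependent lysis by about two-thirds. Before assigning the remainder, I would make one addition, testing both antibodies with the same donors in the presence of a saturating CD16-blocking Fab or an irrelevant Fab. If blockade removes the residual killing, that third also runs through CD16.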